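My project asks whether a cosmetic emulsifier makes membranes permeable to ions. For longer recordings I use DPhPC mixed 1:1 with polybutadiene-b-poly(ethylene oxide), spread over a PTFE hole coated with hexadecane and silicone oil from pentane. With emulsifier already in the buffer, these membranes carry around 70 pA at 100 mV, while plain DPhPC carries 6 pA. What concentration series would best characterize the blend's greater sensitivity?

Begin at zero concentration, since the blend may carry that current without any emulsifier. Silicone oil in the aperture coating is reported to make these hybrids leaky. Plain DPhPC is compatible with the same coating, so its low current cannot vouch for the hybrid's seal.

In emulsifier-free buffer, test both membrane types with your present coating and with 4% v/v hexadecane in pentane, dried for two minutes. Use separate, silicone-free cells and films for the latter, because a new membrane inherits whatever oil is already there. Make several independent membranes per condition, rest them for five to ten minutes, and use capacitance to reject oil plugs. Then obtain G = [I(V) − I(0)]/V from the settled currents.

If the hybrid conducts more only with silicone, the coating is contributing to your apparent sensitivity. You need this direct check because the existing evidence involves just one copolymer and gives no leak magnitude.

Run the concentration series with hexadecane alone for both compositions, starting from seals under about 0.1 nS. Plot each membrane's increase over its own untreated conductance.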